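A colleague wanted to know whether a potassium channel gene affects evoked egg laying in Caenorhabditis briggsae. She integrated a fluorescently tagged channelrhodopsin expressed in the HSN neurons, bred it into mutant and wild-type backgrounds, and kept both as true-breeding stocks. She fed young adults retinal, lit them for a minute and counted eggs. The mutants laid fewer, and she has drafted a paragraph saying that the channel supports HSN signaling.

The paragraph is premature, because her true-breeding animals carry two copies of the insertion. In C. elegans, the comparable transgene wzIs30 disrupts HSN development in some homozygotes, while heterozygotes have normal-looking neurons and still respond to light. A damaged neuron should release fewer eggs, just as a signaling defect would. Her wild-type control cancels such damage only if the mutant is equally susceptible, which she has not shown.

Her insertion may be harmless, so she should first compare HSN morphology and baseline egg retention at one and two copies in both backgrounds. To get one copy, she should mate mutant males homozygous for the insertion to mutant hermaphrodites lacking it, and make the equivalent wild-type cross. Fluorescent daughters must be cross progeny, because only the father supplies the marker.

If two copies cause trouble, she should repeat the assay on these daughters, crossing afresh each time because selfing restores homozygotes. She should inspect cell bodies, processes and vulval synapses in each genotype. If mutant HSNs remain abnormal with one copy, she cannot blame signaling alone.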